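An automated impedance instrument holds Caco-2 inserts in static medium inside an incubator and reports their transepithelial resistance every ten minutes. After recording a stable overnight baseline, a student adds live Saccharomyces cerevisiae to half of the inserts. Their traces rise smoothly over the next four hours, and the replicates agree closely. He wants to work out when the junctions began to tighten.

**Can these traces date the tightening?**

They cannot even establish it. Live yeast raise resistance nonspecifically for some six hours, possibly by piling up in the current's path, and automation cannot remove that contribution.

**Do they at least exclude damage?**

No, because the rise can outweigh a fall caused by opening junctions.

**What should he measure?**

He should add Lucifer Yellow apically (1 mg/mL) alongside the yeast and follow basal fluorescence hourly from zero to at least seven hours. Consistently smaller gains than in untreated inserts support tightening, while larger gains indicate leakage.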